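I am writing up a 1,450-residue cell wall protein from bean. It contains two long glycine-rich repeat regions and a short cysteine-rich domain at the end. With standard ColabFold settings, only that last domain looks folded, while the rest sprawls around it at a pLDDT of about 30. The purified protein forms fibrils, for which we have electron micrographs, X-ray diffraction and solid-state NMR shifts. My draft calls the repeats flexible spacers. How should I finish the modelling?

Before calling them spacers, find out whether AlphaFold2 had any sequences aligned to them. The default MMseqs2 search can leave such repeats nearly bare, probably because it suppresses compositionally biased matches, and bare repeats tend to emerge as coil. Jackhmmer sometimes finds hundreds of times more sequences and supports a consistent fold. Steps 2 and 4 matter most.

1. Split the protein into fragments below about 1,000 residues without cutting through a domain. Leave the repeats unmasked, since masking removes the information you need.
2. Run Jackhmmer on each fragment against UniRef90, small BFD and MGnify, and merge the results.
3. Begin with at least 50% query coverage and 20% identity. These are workable values that have not been optimised.
4. Count non-gap sequences in every query column of both the Jackhmmer and MMseqs2 alignments. Verify that depth rose within the repeats, because a total can hide an empty region. Reduce the coverage requirement if it excludes relatives of the cysteine-rich domain.
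5. Generate five models with eight ensemble passes, then relax them with Amber. Ensemble passes resample the alignment and are set separately from recycles.
6. Compare topology among models, independent runs and your two repeat regions. Report depth and pLDDT by domain for both searches.

If a fold replaces the coil, state that the prediction depends on the alignment. Keep a recurring topology as a hypothesis even near pLDDT 50, without trusting its atomic detail. The new hits may be similar only in composition, and AlphaFold2 can build false solenoids.

Test the candidate against your fibrils by comparing simulated with measured diffraction, predicted with measured shifts, and model width with the micrographs. Check interstrand distances if you obtain NOE contacts. Circular dichroism alone cannot decide, because polyglycine-II and polyproline-II conformations can resemble disorder.

Experience with this procedure is narrow, and your repeats may still prove flexible.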